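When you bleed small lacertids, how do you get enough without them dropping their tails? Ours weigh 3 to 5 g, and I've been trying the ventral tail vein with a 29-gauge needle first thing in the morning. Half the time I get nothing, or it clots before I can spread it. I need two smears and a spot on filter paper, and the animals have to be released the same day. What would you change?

Warm them up first. Early morning lizards are cold and have poor tail circulation, which probably explains both the dry attempts and the slow drops that clot. Give them 20 to 30 minutes at about 30°C, with a cooler retreat, or bleed after they have basked.

Hold the body in a soft cloth with the head covered, and let the tail rest on a finger without gripping it. Enter the ventral midline at about 45 degrees, well behind the hemipenes in males, and withdraw slightly if you touch bone. Suction easily collapses this vein, so remove the needle and collect the welling drop in a heparinized capillary. Stop after two attempts.

You only need about 10 µL, with 1 to 2 µL for each smear and the rest for the paper. Keep total loss below about 15 µL for a 3 g animal. Lay the slides out beforehand and spread them immediately. Heparin can inhibit PCR, so touch the paper directly to the puncture if the spot is for DNA.

If warm animals still won't bleed, postorbital sinus sampling works well in lacertids and spares the tail, but needs hands-on training and ethical approval. If a tail does drop, use the blood from the stump. Apply gentle pressure afterward, and release once bleeding has stopped and the animal is moving normally.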